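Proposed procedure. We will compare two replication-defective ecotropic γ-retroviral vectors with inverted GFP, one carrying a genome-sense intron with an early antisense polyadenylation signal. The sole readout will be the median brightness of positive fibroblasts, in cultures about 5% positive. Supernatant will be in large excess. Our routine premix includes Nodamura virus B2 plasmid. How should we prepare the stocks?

Comments. The premix would give one vector a rescue it doesn't need, leaving only the drawbacks. Because the intron prevents double-stranded RNA, B2 may well reduce that stock's titer, possibly by hindering packaging, and you would omit it if yield mattered.

Here, however, nearly every positive cell will carry one vector copy, whose brightness doesn't depend on how many particles the stock contained. A lower titer cannot change your answer.

1. Make both stocks with the routine premix, B2 included.
2. Transduce with serial dilutions and select cultures near 5% positive.
3. Compare the positive cells, reading equal brightness as evidence that the cassette expresses normally once the intron is removed.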